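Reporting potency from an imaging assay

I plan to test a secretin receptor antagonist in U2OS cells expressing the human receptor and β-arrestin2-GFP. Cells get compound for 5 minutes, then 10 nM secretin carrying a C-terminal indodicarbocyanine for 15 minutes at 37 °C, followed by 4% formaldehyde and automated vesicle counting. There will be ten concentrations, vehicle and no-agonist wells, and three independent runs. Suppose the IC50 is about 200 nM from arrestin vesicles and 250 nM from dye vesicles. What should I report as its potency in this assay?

My first question is whether the dye changes secretin's affinity or efficacy. It could, although secretin activates its receptor through its N-terminus, so a C-terminal label is in the more tolerant position. The same labelled peptide is also present in the vehicle and compound wells. Any change in its affinity would not cancel from a comparison with native secretin, since a competitive IC50 depends on agonist occupancy, but I am only being asked for potency in this assay. For that purpose, the labelled peptide is simply part of the stated conditions.

Next I wonder about timing. Five minutes of preincubation and fifteen with agonist may not reach equilibrium, and vesicle counts reflect accumulated trafficking. That could shift the value severalfold from a binding constant, so I would not convert it to a Ki, but it remains a valid operational IC50.

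Could the compound merely hide the signal? Quenching would have to suppress both GFP and a far-red dye at nearly the same submicromolar concentration, which seems unlikely. The readouts are biologically linked, so their agreement is what I would expect from receptor blockade, and a 1.25-fold difference is within ordinary assay variation.

I would report an IC50 of about 200 nM (pIC50 about 6.7) for inhibition of β-arrestin2-GFP vesicle formation, with about 250 nM for labelled secretin internalisation as a supporting result. I would give the confidence intervals and specify human receptor in U2OS cells, 10 nM C-terminally labelled secretin, 5 minutes of preincubation and 15 minutes of stimulation at 37 °C.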